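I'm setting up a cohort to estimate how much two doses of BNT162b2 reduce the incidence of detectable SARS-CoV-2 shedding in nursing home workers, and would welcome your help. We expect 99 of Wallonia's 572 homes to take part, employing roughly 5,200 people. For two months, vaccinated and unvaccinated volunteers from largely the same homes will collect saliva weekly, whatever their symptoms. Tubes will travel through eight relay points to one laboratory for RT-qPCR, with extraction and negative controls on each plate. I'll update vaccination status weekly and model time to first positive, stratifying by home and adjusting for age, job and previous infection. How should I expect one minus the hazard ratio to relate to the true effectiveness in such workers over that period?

The 99 homes might differ from the rest of Wallonia in province or size, and so in background incidence. Stratification, however, compares colleagues within the same home at the same time, so that difference cancels. To mislead, location or size would have to alter the vaccine's proportional protection substantially, which is unlikely in similar workers receiving the same product.

Transport losses and assay sensitivity are also shared, but missed episodes may not cancel exactly, because vaccinated people can shed more briefly. As a rough illustration, catching 80% of vaccinated episodes and 90% of unvaccinated ones would turn a true effectiveness of 70% into 73%. Since RNA commonly remains detectable for a week or more, a large gap is unlikely.

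Unrecognised previous infection or different behaviour could also separate the groups. Adjusting for known infection and job, within homes, addresses the main differences, and nothing described suggests a large remainder.

One minus the hazard ratio should therefore approximate the true effectiveness against detectable shedding in such workers over those two months. Full vaccination should be counted from a prespecified 7 or 14 days after dose two, with partially vaccinated time kept separate. Precision will depend mainly on how many infections occur.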